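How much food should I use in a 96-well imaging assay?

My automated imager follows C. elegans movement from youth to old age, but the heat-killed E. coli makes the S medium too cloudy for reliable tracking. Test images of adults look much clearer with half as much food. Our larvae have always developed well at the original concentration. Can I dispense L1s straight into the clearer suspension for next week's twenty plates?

You could end up filming twenty plates of dauers. Unlike live bacteria, heat-killed food sometimes has almost no surplus for larval growth, even when development looks perfect. Keep your original concentration until the worms are young adults, then wash and dispense them into the clearer suspension, using it for controls too.

If you must load L1s, try one plate first, because evidence on the cutoff is sparse. Test your batch at 100, 75 and 50 percent, count adults daily for a week, and require nearly complete maturation before scaling up.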